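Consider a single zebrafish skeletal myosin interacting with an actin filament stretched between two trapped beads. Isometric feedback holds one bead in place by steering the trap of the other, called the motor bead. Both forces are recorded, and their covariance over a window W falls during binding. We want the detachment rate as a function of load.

Suppose real releases occur at rate k, while brief covariance excursions to the unbound level occur during binding at rate s. A covariance detector ends an event at whichever comes first. The chance of lasting to time t is then exp(−kt) × exp(−st), giving an apparent rate of k + s. Removing short events leaves this exponential's decay rate unchanged, so the false endings themselves must go.

Two properties identify them. An excursion lasts only milliseconds, so its gap is short. Myosin also continues to bear load, whereas real release lets motor-bead force relax. Quick rebinding shares the first property, so we need both.

The rule follows: unite adjacent events if their gap is less than 2W and force never reaches baseline within it, taking baseline and noise from long unbound intervals nearby. Then reject events shorter than 2W, measure the rest, and fit with that cutoff.

The 2W gap limit is a practical choice, and the force test weakens near zero load or with slow feedback. The evidence comes from cardiac myosin, so inspect the zebrafish traces for loaded gaps before assuming s exceeds zero.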